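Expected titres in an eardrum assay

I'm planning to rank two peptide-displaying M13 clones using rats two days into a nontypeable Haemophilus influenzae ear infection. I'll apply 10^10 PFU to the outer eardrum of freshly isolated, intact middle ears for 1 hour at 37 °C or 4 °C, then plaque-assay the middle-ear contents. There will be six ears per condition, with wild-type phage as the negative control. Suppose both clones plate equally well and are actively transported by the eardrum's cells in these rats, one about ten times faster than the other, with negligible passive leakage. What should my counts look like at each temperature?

Your isolated ears have no circulation, so it is fair to ask whether transport will last the hour. The eardrum is very thin and exposed to air, though, and should stay viable that long if used promptly and kept moist. Some slowing would affect both clones, and it would have to push them near background, or selectively impair the faster one, to spoil the ranking. Neither seems likely.

The other thing that must cancel is recovery. Equal plating doesn't guarantee equal release from infected mucosa and effusion, but the faster clone would need about tenfold worse recovery to erase its lead. With the same phage backbone and harvesting method, a modest distortion is much more likely.

At 37 °C, you should see both clones above wild type, with the faster giving roughly ten times as many plaques as the slower. At 4 °C, active cellular transport will largely stop, so both should fall to around the wild-type background, possibly zero, with no meaningful ranking. Wild type should be low at both temperatures. Chill the cold ears and phage before application to avoid an initial burst of transport, and rank the clones from the 37 °C counts.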